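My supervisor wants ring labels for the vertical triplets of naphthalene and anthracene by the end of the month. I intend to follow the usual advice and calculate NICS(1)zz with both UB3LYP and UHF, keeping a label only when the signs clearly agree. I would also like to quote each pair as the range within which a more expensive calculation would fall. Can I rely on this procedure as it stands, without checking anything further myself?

The word "range" is what stands out in my plan. Running both methods tests whether a label is sensitive to the method, but the pair does not always bracket full π-space CASSCF. UB3LYP is about 10–30 ppm more positive than CASSCF in these triplets, while UHF can be about 15 ppm below CASSCF or nearly match it. I can't promise that a third value will land inside my interval.

For the clear labels, I can rely on the procedure. All three methods make naphthalene's rings and anthracene's central ring antiaromatic, so I have no need to establish that again with CASSCF. Anthracene's outer rings are where the extra effort belongs.

First, I'll run UB3LYP and UHF with gauge-including atomic orbitals, using one geometry and basis per molecule. I'll list the two values separately, without averaging them or applying an offset.

Second, I'll read the signs. Clear agreement keeps the label, even when the magnitudes differ. Opposite signs, or either value near zero, make it method-dependent. I expect the outer rings to be weakly antiaromatic with UB3LYP and weakly aromatic with UHF. A UB3LYP ⟨S²⟩ near 2 won't break that tie.

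Third, I'll look at isotropic NICS(1) for those rings. UB3LYP should read nonaromatic there, which is worth reporting, although indices from a single calculation can't vouch for its method.

Fourth, if the queue allows, I'll run triplet-optimized CASSCF(14,14)/6-311G(d) shieldings for anthracene in Dalton, again with gauge-including orbitals. I'll match that basis and geometry in the other two jobs and take only the orbital contribution. I expect nonaromatic outer rings. This will be a third opinion, since CASSCF leaves out dynamic correlation and its distance from UB3LYP doesn't show which is right.

I'll keep the two-method procedure, drop the claim about a range, and hand in the outer rings as method-dependent.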